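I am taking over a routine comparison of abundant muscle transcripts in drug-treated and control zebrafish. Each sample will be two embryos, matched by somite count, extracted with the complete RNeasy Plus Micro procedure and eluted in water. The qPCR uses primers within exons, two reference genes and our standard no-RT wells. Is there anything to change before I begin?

A drug could delay development and shift muscle expression, but matching by somite count covers that.

I do notice that one removal step stands between my primers and a contaminant that they can copy, and that there's no DNase anywhere. When such a step underperforms, the leftovers are read as extra target. That is the trouble with RNAqueous Micro, where genomic DNA gets through the bundled digest and partly through another.

It takes appreciable residue to distort an abundant transcript, however, and this procedure includes the gDNA Eliminator column. Two embryos is just the input at which that column alone removes nearly all DNA, leaving traces that a multicopy repeat assay detects and an ordinary gene assay doesn't. Further digestion is optional at that level.

I'll run the plan unchanged, with two embryos per tube, the full kit procedure and the usual controls.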